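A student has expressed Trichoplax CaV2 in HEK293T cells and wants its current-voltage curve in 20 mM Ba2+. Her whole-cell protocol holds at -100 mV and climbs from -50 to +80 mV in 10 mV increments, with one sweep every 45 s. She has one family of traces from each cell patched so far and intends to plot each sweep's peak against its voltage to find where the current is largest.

Write the peak in sweep n as I(n) = A(n) × f(V), where f is the desired curve and A is the fraction of the initial response remaining. Plotting peaks recovers the shape of f only if A is constant.

For Trichoplax CaV2 in Ba2+, A falls with successive pulses, even with 60 s rests at -100 mV. Her protocol sets V = -50 + 10(n - 1) mV, so higher voltages always meet a smaller A. The apparent maximum probably moves negative, and one ascending family cannot separate the two factors.

She therefore needs new recordings that hold A constant. A brief, strong hyperpolarization does this, although the mechanism is unknown. Every sweep should contain a baseline at -100 mV, then 50 ms at -200 mV, then an immediate test step, initially 200 ms long. She should rest the cell for 30 s at -100 mV between sweeps and monitor leak, because -200 mV stresses seals.

The equation also supplies a check, since fixing V leaves only A to vary. Repeated steps to +10 mV should give level peaks with the prepulse and falling peaks without it.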